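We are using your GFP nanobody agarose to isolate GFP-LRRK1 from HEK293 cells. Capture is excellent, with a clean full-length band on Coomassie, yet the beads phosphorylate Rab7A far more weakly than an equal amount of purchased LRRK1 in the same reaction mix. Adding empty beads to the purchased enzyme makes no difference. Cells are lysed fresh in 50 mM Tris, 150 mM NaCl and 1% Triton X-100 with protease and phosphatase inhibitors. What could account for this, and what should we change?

The likeliest explanation is the 1% Triton X-100, which extracts LRRK1 well but leaves it weakly active, for reasons that are unclear. Replace it with 0.3% (w/v) CHAPS, which preserves activity better, and keep Triton out of the washes too. Digitonin at 1% also works but costs more.

If activity stays low, we would address these possibilities in order:

- The kinase may need activating by PKC phosphorylation. Serum-starve cells overnight, treat with about 100 ng/ml PMA for 30 minutes before lysis, and make sure your inhibitors cover serine/threonine phosphatases, for example with microcystin-LR. Alternatively, treat the beads with PKC alpha, MgATP, calcium and lipid activators, then wash before adding Rab7A. The purchased enzyme may be more phosphorylated, truncated or mutated, so check its datasheet.

- Immobilisation may restrict movement or substrate access. Your empty bead control rules out inhibition by the resin itself, but does not test tethering. Shake at about 1,000 rpm during the reaction and try a lower loading per bead. For soluble enzyme, put a TEV or 3C site between GFP and LRRK1 and cleave it off. Avoid acid elution, which is likely to inactivate it.

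- Wash buffer may be diluting the reaction. Finish with two washes in kinase buffer and drain with a fine tip. Keep capture to 1 to 2 hours at 4°C and assay that day.

- The tag or construct may be at fault. Confirm the sequence and, if the other changes fail, move GFP to the opposite end.

The quickest test is to lyse untreated and PMA-treated cells in Triton or CHAPS and assay the beads alongside the purchased enzyme. Compare (phospho-Rab7A / total Rab7A) / LRRK1 signal. If CHAPS restores bead activity, you have your answer.

Also blot the lysates for Rab7A phospho-Ser72. Use the Triton samples for this, since CHAPS extracts only about half as much Rab7A. If PMA raises cellular phosphorylation well above that in PMA-treated untransfected cells but even the CHAPS beads stay weak, suspect tethering or handling.

Include kinase-dead D1409A to confirm that the signal comes from LRRK1. If you simply need a more active preparation, the K746G mutant is a useful fallback.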